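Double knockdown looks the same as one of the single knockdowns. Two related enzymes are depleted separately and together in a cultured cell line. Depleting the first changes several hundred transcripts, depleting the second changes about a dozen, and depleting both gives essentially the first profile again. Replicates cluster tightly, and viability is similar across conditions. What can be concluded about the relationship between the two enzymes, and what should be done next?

The simplest reading is that the first enzyme does most of the work affecting transcript levels in these cells, and the second contributes little. There is no sign of redundancy, since a backup role should have produced extra or larger changes in the double knockdown. Nor does this establish a shared pathway, because a nearly silent depletion added to a strong one would give this result even if the enzymes were unrelated.

First check that the second enzyme is expressed, since cancer lines can lack even normally widespread enzymes. In the existing control data, treat values below roughly 1 transcript per million as suspect. Low RNA does not prove absence, so confirm by RT-qPCR and western blot beside a line that expresses it. If it is undetectable, the dozen changes are probably off-target effects or noise, and the relationship needs testing in a line with both enzymes.

If it is expressed, enough may remain to do its job. Check both proteins by western blot in all conditions, aiming for at least 80 to 90% loss, and look particularly at the double, where siRNAs can compete. The expression data will also show whether depleting the first lowers the second too, making that single knockdown effectively a double.

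Next, plot fold changes in the double against those in the first knockdown and fit a model with an interaction term, rather than comparing lists of significant genes. A slope near one with few outliers supports no added contribution, while a steeper slope suggests modest overlap. Look separately at the dozen genes. If they still change in the double, they may be specific targets of the second enzyme; if they revert, their response may require the first, although so short a list could include off-target effects.

For the next experiment, use two independent reagents per expressed enzyme and at least three biological replicates, keeping total siRNA constant with non-targeting control. Measure the enzymes' product if possible, and rescue the first knockdown with resistant wild-type and catalytically inactive versions. If residual protein remains a concern, knock out the second enzyme and deplete the first in that background. Should that also add nothing, report the first as the dominant enzyme under these conditions and concentrate on its targets.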